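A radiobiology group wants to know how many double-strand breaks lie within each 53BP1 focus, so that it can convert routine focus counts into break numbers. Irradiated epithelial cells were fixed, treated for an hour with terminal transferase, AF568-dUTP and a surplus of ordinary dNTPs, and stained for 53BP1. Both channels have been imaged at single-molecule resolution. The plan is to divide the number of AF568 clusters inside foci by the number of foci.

That quotient would probably understate the breaks per focus, because an end can be extended without becoming visible. A simple model shows why.

Let D and N be the concentrations of dye nucleotide and natural nucleotides, and let r be the enzyme's preference for natural ones. The chance that one addition carries dye is

p = D / (D + rN).

After n independent additions, the chance of a dye-free tail is

P(dark) = (1 − p)^n.

The bulky dye appears to make r large. Surplus dNTPs then make p tiny, while a brief reaction limits n. Imaging more foci cannot recover these ends.

To shrink P(dark), raise both p and n. Label new samples with 50 µM dye-dUTP against 10 µM total dNTPs, and allow about 12 hours at 37 °C in a dark, humid chamber.

The competition is inferred and r is unknown, so the equation cannot correct existing counts. Instead, vary N and time on identically irradiated cells until background-subtracted counts level off, with little signal when enzyme is omitted. Then calculate the quotient, reporting it as detected breaks per focus, since absolute efficiency remains unknown.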